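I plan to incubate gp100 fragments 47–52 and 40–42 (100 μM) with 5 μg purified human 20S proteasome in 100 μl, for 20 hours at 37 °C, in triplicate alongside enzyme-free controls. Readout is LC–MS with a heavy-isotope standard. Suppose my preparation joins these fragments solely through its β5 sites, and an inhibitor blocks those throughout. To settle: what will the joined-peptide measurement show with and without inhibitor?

Let's follow the fragments, QLYPEW and RTK, into the proteasome. Ordinary splicing starts with cleavage of a longer peptide, which leaves an acyl-enzyme for another fragment to attack. Here we have ready-cut pieces, so joining them requires condensation, which is unfavourable in water. We are given that this preparation does join them through β5, so that consideration limits the yield without removing the product. Tryptophan suits β5, making QLYPEWRTK the natural product to follow.

Once it forms, where can it go? It can leave the particle or be cut again, by β5 or by the other sites, and over 20 hours the starting fragments may also be trimmed. We therefore measure net accumulation, probably a tiny fraction of the input. Could inhibiting β5 protect the product and raise its level? That would need another source of joined peptide, and we have none. With the only joining route blocked throughout, there is nothing newly made to protect.

Next we take it through recovery and LC–MS. Some may stick to plastic or suffer ion suppression, but a matching heavy standard added at the quench corrects for subsequent losses, and earlier adsorption should be similar between tubes. Could something else imitate it? A synthesis impurity or unlabelled material in the standard would also appear in the enzyme-free controls. Fragments associating in the electrospray source would differ in mass or retention time. The opposite joining order has the same mass, so we use fragment ions and co-elution with the standard to assign the sequence.

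We should therefore see a small but real joined-peptide signal without inhibitor, and a signal at the enzyme-free background, or below detection, with inhibitor. The heavy standard should remain visible in both, confirming that the disappearance reflects blocked β5-dependent joining.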